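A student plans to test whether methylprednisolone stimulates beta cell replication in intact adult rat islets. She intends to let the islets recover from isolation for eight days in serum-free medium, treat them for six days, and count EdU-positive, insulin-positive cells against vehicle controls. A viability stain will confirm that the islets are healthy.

**1. If the islets are viable but labeling does not rise, is the steroid inactive?**

That result would be inconclusive. Purified adult rat beta cells on 804G matrix in serum-free medium stay viable yet lose their proliferative response to methylprednisolone by day 6. The window is established for those cells, and she cannot assume that intact islets escape it.

**2. How should she reach her day 14 endpoint?**

She should begin 1 µM steroid and vehicle on day 1, renew every 72 hours, and add 10 µM EdU on days 11–14. In purified cells, starting by day 3 raises DNA synthesis, and continuous dosing from day 1 maintains it for two weeks.

**3. What if she needs the recovery period?**

She should divide one isolation and treat on days 1–7 or 8–14, each with age-matched vehicle and EdU for the final 72 hours. This reveals a loss of response without explaining it. If neither group responds, she should troubleshoot islets, dose and detection. She can keep the delay if both respond similarly, and should dose early if the late group responds less.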